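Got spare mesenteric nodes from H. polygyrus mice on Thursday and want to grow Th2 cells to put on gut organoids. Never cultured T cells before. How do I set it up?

For conventional Th2 cells, I'd enrich CD4 cells, activate them for three days under Th2 conditions, then expand and rest them for use about a week later. Nodes from around two weeks after infection work well.

1. On Wednesday, coat a 24-well plate overnight at 4°C with anti-CD3 (145-2C11), using 0.5 ml per well at 2 µg/ml in PBS.
2. Make RPMI with 10% FCS, glutamine, HEPES, antibiotics and 50 µM 2-mercaptoethanol, which helps mouse T cells grow.
3. On Thursday, collect the nodes aseptically, trim the fat and mash through a 70 µm strainer. Enrich with a CD4 negative selection kit, expecting a few million cells per mouse.
4. Rinse the plate and seed 0.5 to 1 million cells in 1 ml per well. Add anti-CD28 at 2 µg/ml, IL-4 at 20 ng/ml, IL-2 at 10 ng/ml and anti-IFN-γ at 10 µg/ml. You should see large, clustered cells by Saturday.
5. On Sunday, move them to uncoated wells with IL-2 and IL-4. Keep them near one million per ml, splitting daily if needed, since overcrowding quickly kills them.
6. Around day five, check GATA3, plus IL-13 after four hours of PMA/ionomycin with brefeldin A. Rest the remainder in IL-2 alone for two days.
7. Wash thoroughly, because leftover IL-4 acts directly on epithelium. Try 5,000, 20,000 and 50,000 cells with about 100 organoid fragments per Matrigel dome, in organoid medium plus IL-2.

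Rested cells make little cytokine, so restimulate them on anti-CD3 for a few hours before embedding. Include organoids alone and a positive control with 20 ng/ml IL-13, then look for tuft and goblet cell expansion after two or three days.

If you want tissue-like cells that express amphiregulin and the IL-33 receptor ST2, seed uncoated wells on Thursday at 0.5 million CD4 cells per ml with just 100 U/ml IL-2 and 25 ng/ml IL-33. The infection has already primed them, and anti-CD3/CD28 lowers the ST2+ yield even with IL-33 present. Check for GATA3+ST2+Foxp3-negative cells on day five, then wash and embed.

If you only care about secreted factors, adding 10 to 25% supernatant from washed, restimulated cells is easier. If you want a more uniform conventional Th2 population, start with naive CD4 cells, since bulk preparations include Tregs. Freeze any spare node cells on Thursday so you have a second attempt.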